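Read a Listeria typing gel hastily, and you'll report too much serotype 1/2b. Some strains of other serotypes have gained or lost marker genes, and now give the same PCR bands. Running it again merely repeats the mistake. You need different evidence, such as serology or genome-wide relatedness.

Immunologists can overcount macrophages in the resting mouse abdomen by relying on the surface protein CD115, which apparent dendritic cells also display. Staining for an internal protein, RELMα, divides the ambiguous group. In each field, a signature has more owners than expected, and an independent test tells them apart.

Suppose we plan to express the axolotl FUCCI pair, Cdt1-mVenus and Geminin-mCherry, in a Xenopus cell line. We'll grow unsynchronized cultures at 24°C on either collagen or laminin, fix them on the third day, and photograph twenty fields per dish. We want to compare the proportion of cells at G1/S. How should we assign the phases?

Convention says that a nucleus with both colours is at G1/S. That is our band pattern, or our CD115. Who else might own it? In axolotl cells, both colours can appear again at G2/M and last through mitosis. Labs differ on that, and in frog cells we can only suspect it. If it happens, we'll overestimate G1/S, perhaps by different amounts on each coating.

Our two populations would be the same cells at different times, so we have a check that the microbiologist lacks: follow live cells around one whole cycle. If there are two overlaps, time G2 plus M, and expose cultures to EdU for longer than that, ending at fixation and before labelled daughters reach G1/S. Mitoses should be labelled, and mVenus-only nuclei essentially blank. With mitoses counted separately, assign EdU-negative double positives to G1/S and EdU-positive ones to G2/M.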